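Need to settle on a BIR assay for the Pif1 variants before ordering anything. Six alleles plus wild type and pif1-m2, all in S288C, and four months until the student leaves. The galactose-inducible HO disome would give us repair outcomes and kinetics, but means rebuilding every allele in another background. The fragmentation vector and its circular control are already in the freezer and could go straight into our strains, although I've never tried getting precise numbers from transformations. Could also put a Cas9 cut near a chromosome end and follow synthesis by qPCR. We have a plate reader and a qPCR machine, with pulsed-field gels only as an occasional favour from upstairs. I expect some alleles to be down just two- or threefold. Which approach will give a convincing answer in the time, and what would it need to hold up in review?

I'd use the fragmentation vector. It goes straight into your strains, and with an internal control and enough replicates it should resolve threefold defects and probably twofold ones. Rebuilding the disome strains or validating Cas9 could consume most of your four months.

1. Check the map. You want BIR to copy a long stretch, ideally around 100 kb, because short tracts can hide Pif1 defects.
2. Make one large, completely digested batch of vector. Start with 300 to 500 ng per transformation, plus 20 to 50 ng of a differently marked CEN plasmid with no telomeric sequence in the same tube. Express BIR colonies relative to that marker in every strain, including wild type. Don't rely on your circular control if it retains the telomere seed. Such a circle can give few or no colonies in pif1-m2, probably because Pif1 acts on the repeats, and a low denominator would hide a BIR defect. Your other alleles may or may not share this, so run it alongside initially and compare raw counts.
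3. Spend three weeks piloting wild type and pif1-m2, harvested at matched log-phase density. Aim for 100 to 300 colonies per plate and confirm that yield scales with DNA. Because pif1-m2 retains some nuclear activity, consider adding a null, bearing in mind that it will be petite.
4. Run all strains together on six to eight separate days, using two independent isolates per allele. Analyse log ratios with day as a block, correct for multiple comparisons and report confidence intervals.
5. Verify the products, since de novo telomere addition in pif1 mutants can produce colonies without BIR. Screen about 20 per strain for marker instability and by PCR from the vector into sequence beyond the homology. Save the pulsed-field favour for showing full-length fragments in representative clones.
6. Show by western blot that the variants are expressed normally, and include rad52 or pol32 as a BIR-defective control.

If the pilot cannot reliably separate pif1-m2 from wild type, switch by week four to the disome, putting the alleles on CEN plasmids in a single pif1 host to limit construction. That is also the better assay if you need repair outcomes. Cas9 with qPCR is worth developing only if synthesis kinetics become the main question.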